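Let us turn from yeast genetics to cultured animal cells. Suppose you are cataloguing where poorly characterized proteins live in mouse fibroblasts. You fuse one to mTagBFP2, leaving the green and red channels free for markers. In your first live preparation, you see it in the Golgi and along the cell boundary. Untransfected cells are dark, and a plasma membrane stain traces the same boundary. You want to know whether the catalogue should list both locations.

What you have located so far is the fusion, and part of that fusion is the tag. Budding yeast gives us a specific warning here. Many internal proteins joined to mTagBFP2 acquire a false surface signal, which appears in some experiments and vanishes in others. This is a qualitative observation with no known cause, and we do not know whether fibroblasts share the problem. You have to find out for your own construct.

Would your controls tell you? The dark cells say that the light comes from the fusion. The stain says that it comes from the membrane. Neither says why the fusion is there.

So put GFP in the same position, with the same linker and promoter, and match the copy number as closely as you can. Image both constructs in parallel on at least three different days, and score the fraction of cells with boundary signal each time. List the surface location if both tags reproducibly show it. If only mTagBFP2 does, note a probable artifact. Then assess the Golgi signal separately against organelle markers, because it may still be correct.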